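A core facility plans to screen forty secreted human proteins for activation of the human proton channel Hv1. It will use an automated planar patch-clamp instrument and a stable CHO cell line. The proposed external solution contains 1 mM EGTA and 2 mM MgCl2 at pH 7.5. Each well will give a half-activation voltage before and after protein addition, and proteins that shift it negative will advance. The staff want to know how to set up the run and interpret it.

**1. Would an unchanged half-activation voltage rule a protein out?**

No. In HEK293T cells expressing human Hv1, this concentration of the metal chelator EGTA shifts activation by roughly −40 mV and hides activation by albumin. If that carries over to CHO cells and these proteins, the screen would discard real activators.

**2. What should the first chip contain?**

Give a few cells each of four treatments: plain solution, candidate protein, 1 mM EGTA, and protein with EGTA. Match pH and free magnesium. Include 500 µM fatty-acid-free human albumin as the positive control, and measure each shift against the corresponding solution without protein.

**3. How does that chip determine the screen?**

A candidate that fails in both solutions is inactive under these conditions, provided albumin works in plain solution. If albumin fails there too, check stocks and solutions. A candidate that works in EGTA can be measured there against an EGTA-only baseline. If candidates work only in plain solution, run the screen without chelator, then test every hit for metal removal and channel binding.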